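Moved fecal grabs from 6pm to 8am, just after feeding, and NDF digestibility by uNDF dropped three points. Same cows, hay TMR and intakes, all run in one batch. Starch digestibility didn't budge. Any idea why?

Most likely it's the sampling time itself, and the cows are digesting fiber just as they were. On a dry TMR fed once each morning, fecal uNDF tends to be lowest in the first four hours after feeding and highest around 12 hours, probably because meals and rumination move digesta unevenly. So 6 pm likely read high and 8 am low, with the daily mean in between. Your estimate rests on the ratio of uNDF to NDF in feces, and a fall of only 5 or 6% in that ratio takes digestibility from 50 to 47%.

Steady starch fits with this. At 98% digestibility, the same marker shift moves the result by about a tenth of a point.

Two other causes are worth a look:

- If the two sets used different TMR samples, the feed value may have shifted, since hay TMR is hard to subsample. Recalculate both with the same diet NDF and uNDF. If the gap closes and the hay lot didn't change, use a composite of several days' feed.
- If the evening grabs sat warm overnight or in a slow oven, continued fermentation could have removed digestible fiber and inflated the earlier result. Freeze grabs promptly and dry them in thin layers at 55°C.

To confirm it, sample six or so cows at both 8 am and 6 pm on the same three days, handle everything identically, and pool by cow and hour. If the gap persists, it's time of day.

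For future work, take eight grabs nine hours apart over three days, which covers every third hour of the clock, and pool equal amounts per cow. If nights are impossible, sample 12 hours after feeding and again at the next feed delivery on each day, so the high and low roughly cancel. A single daily grab about 8 hours after feeding will do for rough monitoring. Those hours may not suit every barn, so check them against round-the-clock composites from a few cows. Don't compare across the switch or add three points as a correction, because the offset can change with diet and feeding schedule.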